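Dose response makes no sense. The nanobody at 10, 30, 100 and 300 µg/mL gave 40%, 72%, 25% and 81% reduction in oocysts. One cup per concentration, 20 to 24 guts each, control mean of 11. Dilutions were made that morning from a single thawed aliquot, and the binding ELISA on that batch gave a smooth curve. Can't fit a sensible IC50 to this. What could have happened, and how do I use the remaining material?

Most likely it's ordinary cup-to-cup noise. Oocyst counts are very overdispersed, and one poor feeder or an unlucky 20 guts can produce this zigzag. Next likeliest is a dilution error or swapped 30 and 100 cups. The ELISA supports the batch, but doesn't check what reached the feeders.

Bootstrap confidence intervals from the individual counts, check labels and engorgement records, and run any leftover dilutions on the ELISA. Don't drop or swap points without evidence.

Then repeat all four concentrations with fresh dilutions, duplicate cups, randomised feeder positions, duplicate controls and about 30 guts per cup. Do two or three independent feeds and fit them together. If material is short, keep the replication and test only 30 and 100 µg/mL, which settles the reversal, though the IC50 would have to wait.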